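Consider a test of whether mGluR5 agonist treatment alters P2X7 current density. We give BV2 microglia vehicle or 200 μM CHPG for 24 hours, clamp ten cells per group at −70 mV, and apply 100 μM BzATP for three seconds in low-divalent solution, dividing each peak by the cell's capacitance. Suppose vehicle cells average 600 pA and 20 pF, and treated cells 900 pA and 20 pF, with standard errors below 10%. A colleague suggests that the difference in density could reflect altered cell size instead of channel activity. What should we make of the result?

Your densities are 30 pA/pF with vehicle and 45 pA/pF with CHPG. For size to explain that, treated cells would need about 50% more membrane, giving roughly 30 pF. Both groups measure 20 pF, and you have already normalised each cell.

If the conclusion later proved wrong, I would look first at the identity of the current, which a vehicle control cannot establish. BV2 cells also express P2X4, and BzATP can activate it. However, P2X4 would have to supply an extra 300 pA, whereas much of it is intracellular and your low-divalent conditions favour P2X7. It is a less likely explanation, and block by A-438079 would check it.

Series resistance is too small a concern to explain the difference. At an illustrative 10 MΩ, the voltage errors would be 6 and 9 mV, slightly understating the increase.

I would read this as a real increase of about 50% in BzATP-evoked current density, most likely through P2X7, that cell size does not explain. It could reflect more surface channels or greater activity per channel, and these recordings do not distinguish the two.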